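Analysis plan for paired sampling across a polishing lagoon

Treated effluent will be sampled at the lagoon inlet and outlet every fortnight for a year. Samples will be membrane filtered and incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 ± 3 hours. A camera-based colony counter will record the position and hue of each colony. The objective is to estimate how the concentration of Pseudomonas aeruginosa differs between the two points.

The counter's output will serve as a picking list, since an image cannot show whether a colony could grow without the membrane beneath it. On filters with 10–80 colonies, the software will flag blue, green, brown and intermediate hues. A blue-green setting alone would omit most true effluent colonies and select mainly other organisms.

Every flagged colony will be restreaked directly on the same agar, at up to eight per plate, under identical incubation. The endpoint will be colonies regrowing with a target colour per 100 mL, compared between inlet and outlet within each date. We anticipate that about a quarter will fail, with very little loss of P. aeruginosa.

Because that expectation has a narrow evidence base, all colonies on several early membranes from each point will also be streaked on non-selective agar and identified by MALDI-TOF. From the true and false positives (TP, FP) and negatives (TN, FN), we will calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and the false share as FP/(TP+FP), before and after restreaking. The false share should drop sharply while sensitivity stays nearly constant.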